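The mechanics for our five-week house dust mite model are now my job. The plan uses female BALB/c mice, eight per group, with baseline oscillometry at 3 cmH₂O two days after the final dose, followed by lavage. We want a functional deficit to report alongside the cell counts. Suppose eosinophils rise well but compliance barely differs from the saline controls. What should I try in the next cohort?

Before changing the exposure, I should think about how little of the system my test visits. It nudges the lung around one imposed operating point. Two objects can respond alike to a nudge and very differently to a complete excursion from a common zero, so a flat result could belong to the test.

Here the operating point is a pressure, which leaves the starting air volume uncontrolled. This probably helps conceal the difference, and I could end up abandoning a model that works. Adding mice is a poor escape, since the oscillometric deficit of about 3% needs well over a hundred per group. A loop from 3 to 40 cmH₂O only brings it to about 6%.

The same disease lowers compliance by about 35% when the maneuver starts from airless lungs, so I would keep the dosing and change the measurement. After oscillometry, with the mouse deeply anesthetized, I'll do a terminal degassing: about five minutes of pure oxygen, then five with the airway closed. I'll ramp slowly to 40 cmH₂O, come down to −10, and make the deflation slope over 3–7 cmH₂O my primary outcome.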